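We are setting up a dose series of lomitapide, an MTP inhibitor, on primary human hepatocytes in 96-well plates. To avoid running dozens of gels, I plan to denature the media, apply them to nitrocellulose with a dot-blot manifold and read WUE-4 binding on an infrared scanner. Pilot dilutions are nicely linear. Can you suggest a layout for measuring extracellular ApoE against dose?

Give every well two spots, one desialylated and one mock-treated. Blocking MTP can shift these cells toward sialylated ApoE, which WUE-4 recognizes poorly even in denatured samples. You could obtain a convincing inhibition curve with no change in protein amount. Linear dilutions cannot exclude this, and dots hide the mobility shift that might warn you.

1. Before denaturation, transfer equal volumes from all wells, including vehicle, into two plates.
2. Add broad-specificity neuraminidase to the first and its buffer to the second. Start with 60 minutes at 37°C.
3. Spot both sets on one membrane, along with an enzyme blank and a dilution series of digested medium.
4. Plot digested signal at each dose divided by digested vehicle signal.
5. Plot digested over mock signal too. An upward trend shows that the untreated readout increasingly misses ApoE.

Run vehicle and top-dose pairs on a gel to verify that the slow bands disappear, and confirm that doubling the enzyme adds nothing. The supporting evidence is modest and gel-based, so check that your dots agree with those lanes.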